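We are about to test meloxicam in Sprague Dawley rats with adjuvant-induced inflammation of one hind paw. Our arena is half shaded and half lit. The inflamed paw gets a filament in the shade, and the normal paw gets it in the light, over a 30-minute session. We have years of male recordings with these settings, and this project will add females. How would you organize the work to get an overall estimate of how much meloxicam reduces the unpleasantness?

Begin with a vehicle pilot in each sex, including sham and unstimulated controls. Your male archive cannot establish that females will learn this task. In mice, identical settings can yield avoidance in males alone while total light time looks comparable. That evidence is thin and may not extend to rats, which your pilot will check.

Divide the recordings into five-minute periods and calculate each rat's change in percent light time from the first period to the last. Inflamed vehicle rats should favor shade overall while progressively moving out. Assess this per sex using individual plots and the mean change with its confidence interval.

If females don't move, try a stronger filament, more frequent stimulation, or prior training confined to each side, then validate again. Use the pilot's variability to set group sizes.

Prespecify the same check for the main experiment. Wherever it succeeds, estimate the meloxicam-minus-vehicle difference in change, with an interval. Wherever it fails, report the data and declare efficacy inconclusive, because there was no measurable avoidance to relieve. Give an overall estimate only when both sexes qualify and show similar patterns.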